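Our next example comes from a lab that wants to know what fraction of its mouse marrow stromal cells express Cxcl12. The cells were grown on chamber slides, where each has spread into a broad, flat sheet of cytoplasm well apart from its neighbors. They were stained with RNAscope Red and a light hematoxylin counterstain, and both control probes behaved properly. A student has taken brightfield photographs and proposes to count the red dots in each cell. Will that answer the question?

Yes, it will. Recall when brightfield lets us down with this stain. In a marrow section, small cells are pressed together with hardly any cytoplasm, so dark nuclei cover weak dots. There, we would view the red product's fluorescence through a TRITC/Cy3 filter before declaring anything negative. But these cultured cells are large and lie apart. Their dots sit against wide, pale cytoplasm, with no crowd of nuclei to hide them. The student should go ahead and count in brightfield, take the cutoff from the negative control, and report the fraction positive.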